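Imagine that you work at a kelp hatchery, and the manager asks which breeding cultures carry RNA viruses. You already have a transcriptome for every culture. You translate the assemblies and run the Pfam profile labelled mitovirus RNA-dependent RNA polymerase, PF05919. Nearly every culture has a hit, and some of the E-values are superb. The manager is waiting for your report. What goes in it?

Nothing goes in yet. An E-value reflects resemblance to whatever trained the profile, and this profile's training sequences have included reverse transcriptase relatives. Algal organelles can encode those too, so even your best hit might be an intron protein.

So draw a tree of the training alignment. Use known members to find the viral polymerase group and the reverse transcriptase group, and give each its own profile. Now let the two compete for every kelp hit. Only when the viral bit score clearly wins do you have a candidate worth confirming.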